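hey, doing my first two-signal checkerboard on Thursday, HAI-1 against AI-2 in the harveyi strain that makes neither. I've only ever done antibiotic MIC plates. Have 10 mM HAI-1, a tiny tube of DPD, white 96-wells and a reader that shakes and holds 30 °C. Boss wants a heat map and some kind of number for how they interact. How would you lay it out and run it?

I'd run an 8 by 8 grid on three plates, with seven fourfold dilutions plus zero for each signal, starting at 10 µM final. Add 10 µL of each 10× dilution to 80 µL of overnight culture diluted 1:5,000 in AB with 0.1 mM boric acid. One 400 µL tube of 100 µM DPD covers everything. Fill spare wells with medium.

Shake at 30 °C, reading light every 20 minutes for 16 hours at fixed gain. OD needs clear bottoms. Pilot the ranges before Thursday if possible.

Map log light/OD in mid-exponential phase, before the strain's own third signal, CAI-1, builds up. HAI-1 alone may be nearly dark then, yet still boost low AI-2. This varies between labs, so check early and late reads.

Rather than an FIC, subtract the no-signal baseline and divide each combined response by the sum of the matching single responses, using unlogged values. Above 1 means more than additive, most likely at low AI-2.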